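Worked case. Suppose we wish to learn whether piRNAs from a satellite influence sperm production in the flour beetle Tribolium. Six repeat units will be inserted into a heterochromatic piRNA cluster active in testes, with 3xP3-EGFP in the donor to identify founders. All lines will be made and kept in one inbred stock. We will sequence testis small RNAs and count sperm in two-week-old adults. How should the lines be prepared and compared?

Genetic background is the usual worry with fertility traits, but the shared inbred stock takes care of it. Less obvious is that the tool for finding founders is itself an active gene, lodged inside the locus whose output is under test. Vigorous transcription introduced into heterochromatin may alter the way local RNAs are made or delivered. Their abundance can then be a poor guide to their activity.

In these beetles, the EGFP promoter would sit beside the satellite units. Extra reads together with normal sperm counts would look like a sound negative, although the added RNAs might never have been functional.

In Drosophila, a strongly driven marker inside a piRNA cluster can mask the phenotype of an insert whose small RNAs are demonstrably overexpressed. The evidence is narrow and the explanation unproven, so in beetles this is a possibility to check.

Build the donor with loxP sites flanking the marker. Validate the insertion, supply Cre, and establish nonfluorescent lines that lack Cre, using PCR to verify that the satellite units remain. Count sperm and sequence small RNAs in parental, marked and marker-free males. Separately, seek a way to raise the RNAs from the native satellite. Loss of Kipferl, the candidate in flies, cannot be assumed to transfer, and any such manipulation counts only after replicated sequencing shows a rise in testes of the assayed genotype. If a phenotype emerges only after excision, and the native manipulation agrees, conclude that the marker probably hid it.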